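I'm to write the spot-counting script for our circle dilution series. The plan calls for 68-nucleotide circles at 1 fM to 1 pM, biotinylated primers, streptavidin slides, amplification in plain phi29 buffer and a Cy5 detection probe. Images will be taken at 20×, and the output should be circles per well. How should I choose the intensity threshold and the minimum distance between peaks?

Crowding comes to mind first, but 1 pM is well below the roughly 10 pM where spots start merging.

Both settings, though, presuppose that one molecule looks like one peak. If objects are diffuse and lumpy, a strict threshold loses them and a lenient one admits their fragments, along with noise.

That is what I'd be feeding the script. Products grown in plain buffer lie spread across these slides, faint and with several maxima each. I'd undercount overall, and if I tuned until the totals looked right, I'd merely be trading missed products against split ones.

So my first request goes to the bench: put 15% PEG 4000 in the amplification mix, replacing 15 µl of water with 50% stock in every 50 µl. That gives about one bright, round spot per captured circle, which compaction oligonucleotides come nowhere near, and the shape survives washing. I'll set the threshold and spacing on those images, then check for a log-log slope near one across the dilutions.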